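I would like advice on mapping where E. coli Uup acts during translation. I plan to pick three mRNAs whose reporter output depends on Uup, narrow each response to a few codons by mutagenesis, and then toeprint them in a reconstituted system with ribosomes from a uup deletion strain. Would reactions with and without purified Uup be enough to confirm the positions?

They may be, but a blank result would settle nothing. With Uup's relative EttA, some functional acidic motifs leave no band in factor-free purified reactions, and one or more stay hidden with active factor too. The ATPase-deficient EQ2 form reveals them. Extending that approach to Uup is an experiment, so pilot it on one mRNA.

1. Make Uup-EQ2 by substituting glutamine for the catalytic glutamate in each ATPase domain. Use tightly controlled expression, since the EttA version stops growth.
2. Compare buffer, active Uup and Uup-EQ2, taking EttA's 5 µM as the initial dose for each protein.
3. Repeat the set on the mutant template that loses its reporter response. Let your mutagenesis choose the change, because Uup's motifs need not be acidic.
4. Locate initiation complexes with retapamulin. EttA-EQ2 accumulates them independently of any motif, and your mutant might too.
5. Assign only bands that the template mutation eliminates.

If buffer already shows such a band and Uup clears it, continue with two treatments for that mRNA. Otherwise, keep all three.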